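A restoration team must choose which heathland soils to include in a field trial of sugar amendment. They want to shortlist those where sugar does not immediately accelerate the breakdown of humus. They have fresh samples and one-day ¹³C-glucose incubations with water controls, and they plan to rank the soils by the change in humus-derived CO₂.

Run parallel ¹⁵N pool dilution before ranking, because sugar-fed microbes can respire less humus while mineralising several times more nitrogen.

Lightly label the ammonium pool, M, to atom% excess E. Uptake removes both isotopes proportionally, leaving E unchanged. Only unlabelled production, m, dilutes it, so dE/dt = −mE/M. Assuming constant rates and no label recycling over a day, M changes linearly, and integration gives:

m = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Favour soils where neither flux exceeds its control. Falling CO₂ with rising m shows decoupling and leaves faster breakdown possible.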